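It is easy to declare a good preparation of CORVET dead. This yeast complex ties membranes together, but does little on artificial vesicles that satisfy its relative HOPS, because it needs roughly five to ten times more of the lipid PI3P. Conditions set by an undemanding performer can make a demanding one look incapable.

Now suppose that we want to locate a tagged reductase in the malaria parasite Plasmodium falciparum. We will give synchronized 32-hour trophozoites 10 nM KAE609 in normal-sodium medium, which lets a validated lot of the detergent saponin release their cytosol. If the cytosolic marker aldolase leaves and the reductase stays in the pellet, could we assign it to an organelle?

One protein is vouching for a treatment applied to another, and anything needing a stronger treatment will seem unresponsive. Aldolase corresponds to HOPS, and the drug to the lipid, so a cytosolic reductase could be given the wrong address. The resemblance is only in the logic, since nobody knows why proteins escape unequally.

Aldolase loss does not prove that the cytosol has emptied. Another cytosolic enzyme can partly remain at 100 nM yet leave at 1 µM, while organellar signals persist. Compare vehicle, 100 nM and 1 µM for two hours, add 0.05% saponin, and propose an organellar or membrane-bound pool only for what survives the highest dose.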